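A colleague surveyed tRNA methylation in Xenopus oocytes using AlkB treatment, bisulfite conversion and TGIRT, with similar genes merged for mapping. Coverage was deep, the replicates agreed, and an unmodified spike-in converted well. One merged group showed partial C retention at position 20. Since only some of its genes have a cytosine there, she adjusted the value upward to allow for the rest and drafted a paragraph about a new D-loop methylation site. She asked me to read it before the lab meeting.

As drafted, the paragraph could announce a methylated cytosine where the signal comes from uridine. Genes with T at position 20 yield transcripts that may carry acp3U. AlkB leaves this in place, and TGIRT often inserts G opposite it, producing C in the read. Her upward adjustment would enlarge that error. Her quality checks cannot catch it, because the miscall is reproducible and the spike-in lacks the modification.

I recommended the following work.

1. Prepare untreated, AlkB-only and AlkB-plus-bisulfite libraries from the same RNA.
2. Tabulate the encoded base for all expressed members, marking every candidate where C and T both occur.
3. Assign reads to members through differences away from the candidate. Sorting on position 20 would put miscalled reads among the C genes. Take f, the C-encoding share, from the AlkB-only library.
4. Measure e, the rate at which U members read as C without bisulfite. Mismatches that withstand AlkB suggest acp3U. If members cannot be separated, seek that signature in groups encoding only U there. Mismatches at C that AlkB removes suggest m3C, which may also be present.
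5. Compare retention with C/(C+T) ≈ f·m + (1−f)·e, where m is the conversion-resistant fraction of the C members. Accept m5C only if retention clearly exceeds (1−f)·e or persists in independently assigned C reads.
6. Consider the location. Positions 34, 38, 48–50 and 72 are established sites. Runs of C elsewhere in stems suggest incomplete conversion, and 5′ retention can come from trimming leading Ts.

If the site fails, she should withdraw the call and say that the retained C most likely reflects misincorporation at a modified uridine, probably acp3U. That identity is an inference, and confirming it would take an independent method such as mass spectrometry.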